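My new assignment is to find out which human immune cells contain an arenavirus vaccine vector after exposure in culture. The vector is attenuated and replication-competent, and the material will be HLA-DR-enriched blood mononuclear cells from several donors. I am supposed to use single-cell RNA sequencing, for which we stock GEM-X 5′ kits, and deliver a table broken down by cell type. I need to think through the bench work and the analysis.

The tempting mistake is to reason that an oligo-dT primer cannot see RNA without a poly(A) tail, and then lose weeks on alternatives. In this system the regular kit does see arenavirus RNA, although the capture mechanism is unknown. Custom primers bring no apparent benefit in Nanopore sequencing. They might find more in single-cell libraries, but my table does not depend on that.

At the bench, I need paired exposed and mock cultures for every donor. I will add one infectious unit per cell, refresh the medium 5–6 hours later, and collect at 24 hours. Even with enrichment, about 3,000 cells will give me just dozens per rare dendritic subset, so I should show cell numbers in the table. I will leave the primer alone and ask for a minimum of 30,000 reads per cell.

The step I cannot afford to forget is on the computer. Our host reference knows nothing about the vector, so its reads would never be counted. I will put in the four viral genes and the transgene, then run every sample against that version, including the mocks.

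One detected vector gene will be enough to label a cell positive. Each table entry will be the number of positives over the total for that donor and cell type. I expect something like one monocyte in three, between one in ten and one in three dendritic cells, and at most about one lymphocyte in a hundred, with large donor differences.

Clean mocks are necessary, but they tell me nothing about viral RNA drifting in the exposed suspensions. For that I will check those samples' empty droplets and lymphocytes, and try a higher cutoff if the background is substantial.

I also have to word the result properly. Positives may include engulfed particles and abortive infections, while negatives may hide real infections. A request for true infection rates would mean comparing with viral-protein flow cytometry on a parallel aliquot.

I will use the kits we stock and title the table "Fraction of cells containing vector RNA."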